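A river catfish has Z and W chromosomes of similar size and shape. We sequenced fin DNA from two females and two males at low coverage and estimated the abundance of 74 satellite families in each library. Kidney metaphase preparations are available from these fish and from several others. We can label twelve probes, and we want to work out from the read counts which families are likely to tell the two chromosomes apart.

The usual approach ranks families by female/male abundance, but reads add together copies from every chromosome. A female contributes her autosomal amount plus Z and W, whereas a male contributes his plus two Zs. After library-size normalization:

R = (A_female + Z + W) / (A_male + 2Z)

Three consequences follow. First, autosomal copies mask enrichment: if A = 40Z in both sexes and W = 6Z, R is only 47/42, or 1.12. Second, position never enters the equation, so an unbiased family can mark opposite arms. Third, A varies among fish, so even the highest ratio, with a huge absolute excess, can be autosomal.

Therefore, reserve at least six probes regardless of R. Take families known from relatives' sex chromosomes, then those clustering with ribosomal DNA, then highly and moderately abundant tandem families.

Give the rest to families with R ≥ 2, no male reads or R < 0.75, most abundant first. Keep rare female-biased families, which can be W-exclusive.

This split is a judgment call from few species. Check arm, position, site number and intensity in several fish per sex, including those sequenced.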